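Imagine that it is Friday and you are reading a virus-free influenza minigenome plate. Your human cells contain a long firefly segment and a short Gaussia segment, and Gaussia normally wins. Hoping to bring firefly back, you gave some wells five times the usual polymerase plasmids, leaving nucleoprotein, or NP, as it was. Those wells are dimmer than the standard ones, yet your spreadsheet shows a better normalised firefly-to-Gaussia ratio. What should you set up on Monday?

Some of you want to discard the dim wells, and others want to celebrate the ratio. Please do neither. Polymerase without additional NP can really lower expression, and the long reporter tends to suffer most. Perhaps NP gets spread too thinly and long templates need more of it. That has not been proved, and host factors might be involved.

So on Monday, you set up four conditions: standard, fivefold NP, fivefold polymerase, and fivefold everything, meaning all three subunits and NP. Put your hopes on the last one. Even if NP does nothing by itself, you may need it once its partners increase. Top up with empty vector so that total DNA matches. In each condition, run firefly by itself, Gaussia by itself, and the pair, all replicated.

Now ask two separate questions. How much light did you get? Divide each raw reading by the same reading under standard conditions. And who is winning? Take firefly over Gaussia in the paired wells, and divide by firefly over Gaussia from that condition's solo wells. Call that R. Below one, Gaussia has the advantage.

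Notice where solo firefly sits in that formula. If it drops, R goes up without your gaining a single photon. Whenever R rises, then, look at all four numbers. You may say "rescue" only when raw firefly has gone up in the paired wells.

How large a gain should you expect? Only repeated pilots at your doses can tell you, because a doubling of R does not promise twice the light. Use them also to see whether polymerase alone pushes firefly towards background, where R cannot be trusted.

And was Friday's transfection sound? Check the standard wells, the agreement between replicates and, ideally, a reporter that needs no viral polymerase. Gaussia is a contestant, so it cannot referee.

Finally, these expectations come from one system. Change the cells, segments or starting proportions and you must check again.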